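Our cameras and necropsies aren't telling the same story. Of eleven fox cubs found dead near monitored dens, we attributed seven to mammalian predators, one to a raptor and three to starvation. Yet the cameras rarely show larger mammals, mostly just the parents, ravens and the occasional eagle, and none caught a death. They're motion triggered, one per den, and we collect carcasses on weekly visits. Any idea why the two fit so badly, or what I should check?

I'd suspect the necropsy attributions first. After up to a week, a cub that died of disease, starvation or an eagle strike can look like a mammal kill, because foxes and ravens have been at it. Feeding eagles can also sever ribs, so look for tooth marks before blaming a mammal. The parents themselves may carry, chew or eat dead cubs, and fox DNA or bite marks wouldn't clear that up.

Recheck the seven, blind to the original calls. If you kept them, first look in the mouths for feathers, which a cub might retain from biting an eagle. Have any identified, since parents bring birds as food. Finding none excludes nothing. Then skin them fully and look for haemorrhage around punctures, which indicates wounding in life. Paired canine marks and crushing suggest a mammal, while deep, widely spaced punctures, especially on the upper neck and shoulders, suggest an eagle even if the skull is intact. Check fat reserves and submit the freshest for disease testing. Without evidence of injury in life, reclassify them as undetermined, or as probable eagle kills if the mouth holds eagle feathers and nothing indicates another killer.

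The cameras could also be missing real kills. One camera covers little of a cub's range, and motion triggers often miss fast attacks, so filming no deaths is unsurprising. Walk test each at cub height, and compare each cub's last appearance with eagle and mammal visits. Killing by other foxes, including littermates, is also possible, so check that those adults really are the parents.

Next season, add a wider view camera taking time lapse images, and scan for carcasses from a distance every day or two. Putting a few carcasses on camera, well away from dens, will show what a week of scavenging alone looks like.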